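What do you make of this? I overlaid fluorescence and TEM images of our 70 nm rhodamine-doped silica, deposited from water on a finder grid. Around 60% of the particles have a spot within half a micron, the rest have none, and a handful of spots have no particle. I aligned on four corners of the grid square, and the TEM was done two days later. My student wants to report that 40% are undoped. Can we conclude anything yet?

Not yet. You can say that 40% had no detectable spot in this overlay, but that is some way from undoped. A 70 nm particle normally carries many dye molecules, so a completely empty subpopulation would be surprising in a single batch.

My first suspect is detection. Carbon film quenches fluorescence, rhodamine bleaches while you focus, and a threshold can cut off the dim end of a broad distribution. Measure the background-subtracted intensity in the raw image at every TEM position and compare it with empty film. If the dark particles sit above background, or the detected spots pile up against the threshold, you need longer exposures or a silicon oxide or nitride support. Check whether they are simply the smaller ones, too.

Next is registration. Grid corners are rounded and hard to locate optically, and four points reveal little about distortion. Refit an affine transform on ten or so unambiguous particles, then measure the error on others you left out. Orphan spots consistently offset from dark particles would give this away, although with only a handful it probably can't explain the whole 40%. Also shift one image by a few microns and recount, to see how many matches arise by chance.

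Third, particles may have moved or been lost during handling, which could explain the orphan spots, as could free dye or debris. The two days matter little in themselves, but ask whether the grid was still wet for fluorescence, since drying can shift and clump particles in ways no alignment corrects. Plot where the dark particles lie: patches or edges suggest defocus from a sagging film, uneven illumination or poor alignment.

The cleanest repeat is on a silicon nitride window, with larger fluorescent beads of another colour as fiducials, dried fully before either image. Focus on a neighbouring area, take a short z-stack at two exposures, and do TEM last. If the dark fraction falls with longer exposure, it was sensitivity. If a distinct population stays at background beside bright neighbours, report it as nonfluorescent at your stated detection limit.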